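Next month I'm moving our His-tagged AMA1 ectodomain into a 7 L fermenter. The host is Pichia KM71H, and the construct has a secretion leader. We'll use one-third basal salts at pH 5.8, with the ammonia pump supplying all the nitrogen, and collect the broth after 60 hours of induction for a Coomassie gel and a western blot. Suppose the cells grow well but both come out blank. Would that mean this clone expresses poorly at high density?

You couldn't conclude that. In a fermentation like yours, AMA1 can accumulate and then be wiped out by a sudden onset of proteolysis. At 60 hours, that would look just like a clone that never produced anything. Here is how I would proceed.

First, and most importantly, watch the whole induction. Keep your medium as planned for a pilot, and draw broth every three or four hours. Assay ammonium and run the supernatants in order on a reducing gel. If the band is there early and gone later, you have degradation.

Second, line the gel up with the ammonium readings. Diluted salts take less ammonia to neutralize their phosphoric acid, so they begin with less ammonium. It is possible that cells run short despite pH control and release proteases. Depletion ahead of the loss would support this, while loss amid plentiful ammonium would direct you elsewhere.

Third, if the product does vanish, try starting with 5 g/L ammonium chloride. Run an unsupplemented vessel beside it, and another with 5.5 g/L sodium chloride, which is equimolar. The test is valid only if the unsupplemented vessel loses its AMA1 again. If just the ammonium salt saves the product, ammonium is implicated. If both salts do, suspect ionic strength, and if neither does, seek another cause.

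Fourth, when you need material, reproduce the working AMA1 process in full before adjusting it. Use about one-fifth salts with 5 g/L ammonium chloride, EDTA and reduced copper and cobalt, at 30°C and pH 6. Induce at OD600 220 to 240, let the cells adapt for 4 to 6 hours, and maintain about 0.07% v/v methanol for 12 to 16 hours. Product survives this process, with roughly half of the purified protein nicked at specific sites. The supplement probably helps, but metals, biomass and induction may also matter.

Keep the clone for now, and let the intermediate samples decide your next run.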